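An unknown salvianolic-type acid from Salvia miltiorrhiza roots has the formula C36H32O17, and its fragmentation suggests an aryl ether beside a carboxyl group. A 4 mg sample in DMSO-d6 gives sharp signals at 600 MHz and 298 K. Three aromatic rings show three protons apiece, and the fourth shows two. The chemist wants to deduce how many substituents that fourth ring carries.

Answering "four" could turn an unseen proton into a substituent. A resonance has a fixed area, so its height falls as it widens. Individual aromatic and oxymethine lines in these acids can thus sink from view, possibly through exchange, though that cause is untested. Hence true C–H ≥ visible C–H, and this ring has at most 6 − 2 = 4 substituents. Add a few microlitres of D2O, reacquire and count any emerging peaks. If gaps remain, record HSQC and HMBC at roughly 328 K. Decide the substitution only when all 32 hydrogens are explained.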